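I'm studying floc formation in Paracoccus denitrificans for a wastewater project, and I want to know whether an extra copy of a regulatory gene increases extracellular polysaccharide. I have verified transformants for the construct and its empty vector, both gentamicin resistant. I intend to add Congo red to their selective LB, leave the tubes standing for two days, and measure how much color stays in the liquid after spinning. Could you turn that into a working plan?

End selection before the cells meet the dye. Gentamicin can precipitate Congo red, which you would score as floc polysaccharide. Putting the antibiotic in your reference tube is no dependable remedy, because it leaves less dye to measure and precipitation may differ when bacteria are present.

Grow the starters with gentamicin, harvest them, and resuspend in antibiotic-free LB. Inoculate both strains at OD600 0.05 into LB with 40 µg/mL Congo red. Alongside them, incubate uninoculated dye medium and cultures lacking dye. None of these receives gentamicin.

After static growth, disperse the flocs, spin for five minutes at 14,000 × g, and measure A490 against LB. Percent bound is 100 × [1 − (sample − dye-free culture)/uninoculated dye medium]. Adjust for biomass if growth is unequal.

Two days without selection could allow plasmid loss and weaken your effect, so compare endpoint colony counts on selective and plain plates. Shorten the run if loss is substantial or uneven. The precipitation has only been described qualitatively in LB. To see it yourself, incubate and spin separate sterile dye tubes with and without gentamicin, watching for red sediment.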